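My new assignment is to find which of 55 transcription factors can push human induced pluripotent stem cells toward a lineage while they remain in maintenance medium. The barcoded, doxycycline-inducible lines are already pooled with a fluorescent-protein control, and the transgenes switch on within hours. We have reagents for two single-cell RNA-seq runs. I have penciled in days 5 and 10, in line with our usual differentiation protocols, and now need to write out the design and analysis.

I should move the main harvest to about 24 hours, subject to a pilot. In mouse ES cells in serum plus LIF, potent factors remodel expression within 12–24 hours. Their cells then divide less and die more while undifferentiated cells keep expanding. My medium also favors undifferentiated cells, so by day 5 my best factors could have too few cells to test.

Relative representation falls roughly as exp(−Δr × t), where Δr is the net growth deficit and t is time. One lost doubling per day would leave about a thirtieth by day 5.

The evidence is narrow and comes from mouse cells, so I must recalibrate. I will induce a few known strong and weak factors separately, measure markers, cell counts and death at 12, 24, 48 and 72 hours, and adopt the earliest clear response.

The second run goes provisionally near 72 hours for slower factors. Early hits stay on my list even if they vanish. Depleting undifferentiated cells might help then, but that is untested and needs unsorted controls. I would also need a human marker such as TRA-1-60 in place of mouse SSEA-1.

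For analysis, I will remove the 55 factors' own genes, so that overexpression alone cannot score, and compute about 50 principal components. Each cell gets (d − mean)/SD, where d is its distance from the control centroid, and the mean and SD describe the controls' distances. I will compare each factor with controls by Mann–Whitney test at adjusted P < 0.01, repeat with pluripotency and lineage gene sets, and check the direction of change separately.

Cell counts will go beside every score, and I will retest dwindling factors individually before assuming their cells reverted. Finally, early profiles show only the beginnings of a program. To test commitment, I will withdraw doxycycline in separate cultures after one or three days and profile on day 7.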